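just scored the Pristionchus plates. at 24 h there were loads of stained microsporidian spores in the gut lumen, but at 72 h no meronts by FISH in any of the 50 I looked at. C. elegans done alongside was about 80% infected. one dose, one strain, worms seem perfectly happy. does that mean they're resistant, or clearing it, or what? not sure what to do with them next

Most likely this Pristionchus strain isn't a host for your microsporidian, with spores being swallowed but failing to invade. You can't yet rule out clearance, though, because lumen spores only show ingestion and an early infection could be gone by 72 h. The C. elegans result shows that the probe works and the spores can infect a permissive host, and 0 of 50 puts prevalence below about 6% with this inoculum. If the spores were frozen, weak susceptibility is also possible, since storage at minus 80 °C may leave them unable to infect a marginal host while C. elegans still looks fine. How often that happens is unclear, so repeat with spores purified that day and never frozen.

I'd pulse young larvae of both species for 3 h at your usual dose and ten times that, wash, and move them to clean plates. Fix about 100 at 3, 24 and 72 h, and combine FISH with a chitin stain such as Direct Yellow 96.

- If spores stay full and no sporoplasms appear in gut cells, they aren't firing.
- Empty spores without intracellular sporoplasms suggest firing without successful invasion.
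- Sporoplasms that appear and then vanish indicate clearance, while ones that persist without growing indicate arrested development.
- Meronts only at the high dose, or only with fresh spores, mean weak susceptibility.

Include a probe for the worm's own rRNA to confirm that FISH penetrates Pristionchus, and stain any leftover 24 h animals now, as they may give you a quick lead. If everything stays negative, try a few other Pristionchus strains before generalising, and report this one as showing no detectable infection with fresh spores at the doses tested.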